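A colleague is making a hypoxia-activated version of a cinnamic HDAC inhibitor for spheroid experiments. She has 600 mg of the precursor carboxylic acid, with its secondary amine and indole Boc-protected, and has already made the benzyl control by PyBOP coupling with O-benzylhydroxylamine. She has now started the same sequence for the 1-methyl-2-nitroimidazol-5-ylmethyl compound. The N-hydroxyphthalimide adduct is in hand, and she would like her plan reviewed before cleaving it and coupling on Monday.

She should change route before committing her acid. The nitroimidazolylmethyl hydroxylamine released on Monday is unstable, so the benzyl control is a misleading precedent. Its decomposition is poorly understood, and she cannot count on cold or speed to save it.

She should make the hydroxamic acid first and then alkylate it. With the other nitrogens protected, the O-alkyl product forms in good yield.

Activate the acid with carbonyldiimidazole (1.5 equivalents) in dry THF for an hour, then stir with hydroxylamine hydrochloride (2 equivalents) for 18 hours. Deprotonate the isolated product with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloromethyl nitroimidazole, and allow 18 hours at room temperature. Expect about 70–85%, but pilot with 1.0–1.1 equivalents of each reagent because the precedent is narrow. The chloride is a potent alkylator, and sodium hydride in DMF can run away, so keep batches small and unheated.

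Confirm an oxygen-bound methylene by carbon NMR, deprotect with trifluoroacetic acid and triisopropylsilane in dichloromethane, and purify by reversed-phase HPLC, checking for free drug.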